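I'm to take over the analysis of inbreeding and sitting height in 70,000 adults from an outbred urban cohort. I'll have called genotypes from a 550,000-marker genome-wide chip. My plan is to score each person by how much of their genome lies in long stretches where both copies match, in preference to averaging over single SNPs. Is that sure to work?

No, because labs have had mixed results, and even a steeper slope could be biased. Still, I have a sound default. On such chips, the per-SNP score F_UNI yields about var(F_ROH)/var(F_UNI) times the slope from F_ROH, the genome fraction in homozygous runs above 1.5 Mb. Outbred cohorts like mine lose most.

I'll fit each score alone, then both at once, looking for that proportion and a nearly redundant F_UNI. If the answer is murky or contrary, I'll report both slopes. Short of clear contradiction, my headline number comes from F_ROH.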